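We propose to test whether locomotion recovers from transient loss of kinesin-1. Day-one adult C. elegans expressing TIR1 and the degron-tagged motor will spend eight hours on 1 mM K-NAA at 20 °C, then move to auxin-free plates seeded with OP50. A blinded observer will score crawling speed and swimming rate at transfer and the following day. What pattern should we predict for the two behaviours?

Reviewer's comment. The design times everything from the treatment, yet measures outputs far downstream of what the treatment removes. Such outputs can outlive their supporting protein, possibly because its earlier work takes time to run out. If the protein is also slow to return, the shortage continues after treatment, and a slow output has time to fail.

Here the motor falls within about three hours, but adult crawling slows at roughly six and swimming at roughly fourteen. Your pulse lies between the two. At transfer, expect slow crawling and nearly normal swimming. By the next day, crawling will probably have improved, while swimming may well have deteriorated. The first measurement would wrongly suggest that swimming can do without the motor, and the second could be mistaken for handling damage.

Please state in the proposal that each behaviour has its own delay and that depletion outlasts washout, so one can fail while the other recovers. First map both onsets in your adults under continuous auxin, from 1 to 24 hours, staggering starts so that ages match at testing. Then measure protein and both behaviours at removal and 24 and 48 hours later, against age-matched controls. Base each prediction on the whole period of low protein, including the hours on plain plates.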